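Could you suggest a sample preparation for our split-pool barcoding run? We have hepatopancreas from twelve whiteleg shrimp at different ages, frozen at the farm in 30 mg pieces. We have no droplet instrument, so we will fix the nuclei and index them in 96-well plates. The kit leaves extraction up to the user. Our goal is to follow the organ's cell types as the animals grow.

Split-pool data arise when RNA is copied and tagged inside each nucleus over successive rounds of mixing and redistribution. Reads sharing a barcode combination are assigned to one nucleus, so each must stay whole throughout. Fixation cannot repair one damaged during extraction.

Your tissue sheds its nuclei as it thaws in buffer. A conventional Tween-20 extraction would therefore act on exposed nuclei and could leave nothing worth fixing. Extract without detergent.

Put each frozen piece into 1 mL of ice-cold buffer containing 75 mM NaCl, 5 mM Tris-HCl at pH 7.5, 0.5 mM CaCl₂, 11 mM MgCl₂ and 0.01% BSA. Give it one minute with spring scissors, 30 seconds with a P1000 and 30 seconds with a P200. Without incubating, clear the debris through a 40 µm strainer followed by a 20 µm one. Wash in the same salts plus 40 U/mL RNase inhibitor, pellet at 500 g for five minutes at 4°C, and start the kit's fixation.

These are working settings borrowed from droplet sequencing, so inspect a stained spare sample before and after fixing.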